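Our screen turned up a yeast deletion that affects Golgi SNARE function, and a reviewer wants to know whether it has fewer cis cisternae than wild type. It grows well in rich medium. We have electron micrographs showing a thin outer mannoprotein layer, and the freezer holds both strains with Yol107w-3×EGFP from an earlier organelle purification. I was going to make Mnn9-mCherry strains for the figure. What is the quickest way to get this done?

Most people would tag Mnn9 or Anp1, then try a smaller tag if that failed. Your thin mannoprotein layer argues against both proteins. They help make that layer, and even a well-growing mutant may not tolerate their being weakened. That risk is inferred from ecm9Δ, and its frequency elsewhere is unknown. But your SNARE defect could also deplete these enzymes from the Golgi, mimicking lost cisternae with any size of tag.

Thaw the Yol107w strains, since you already know your mutant accepts that fusion. Usefulness in purification does not establish cis specificity, so add red Anp1 to the wild type and check colocalization. Add Sec7-3×mCherry to both strains in parallel to see how the green signal relates to the late Golgi.

With identical imaging settings, measure total green fluorescence and the share in puncta. If the marker is cis and comparably detectable, count cisternae and confirm that reintroducing the gene reverses any difference. Otherwise, try another protein outside mannosylation. Skip Vrg4, which feeds the same enzymes.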